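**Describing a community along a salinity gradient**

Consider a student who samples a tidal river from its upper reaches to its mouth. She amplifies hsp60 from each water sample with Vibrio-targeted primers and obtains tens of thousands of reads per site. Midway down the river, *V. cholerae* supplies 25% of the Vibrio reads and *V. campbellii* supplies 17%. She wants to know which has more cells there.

The reads may put these species in the wrong order. This assay tends to exaggerate *V. cholerae* and *V. vulnificus*, whereas *V. campbellii* may be represented fairly. A quarter of the reads from either favored species can mean only about a tenth of the cells. Both carry hsp60 on each of their two chromosomes, although copy number is at most a partial explanation and primer binding may also matter. Deeper sequencing leaves the distortion intact.

To settle the ranking, the student should mix equal counted numbers of cells of her main species and process them like river samples, from extraction onward. Each species' efficiency e is its read share divided by its cell share. With reads from both gene copies summed, river read shares r become cell shares through

p_i = (r_i/e_i) / Σ(r_j/e_j).

She should try several efficiencies for any uncalibrated species and verify the correction on uneven mixtures. This check matters because the expected bias rests on few laboratory mixtures and could differ, even in direction, under her conditions. Meanwhile, she should call 25% a probable overestimate and leave the ranking open.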